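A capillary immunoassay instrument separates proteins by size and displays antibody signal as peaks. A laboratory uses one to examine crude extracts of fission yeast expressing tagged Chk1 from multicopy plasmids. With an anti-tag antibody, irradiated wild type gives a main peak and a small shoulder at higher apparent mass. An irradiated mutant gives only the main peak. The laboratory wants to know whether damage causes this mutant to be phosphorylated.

Let T be the Chk1 loaded and f the fraction shifted by phosphorylation. The shoulder contains fT and the main peak contains (1 − f)T. Because the peaks overlap, the shoulder is visible only when f exceeds some threshold d. Loading more enlarges both.

Wild type establishes that its own f exceeds d. The mutant establishes only that f lies between zero and d. Multicopy expression already lowers f, so a partial defect can cross that threshold.

A better test must remove the unphosphorylated protein's signal and increase T. A phospho-specific antibody does the first, and enrichment does the second. Therefore, immunoprecipitate the tag from about 10 mg of extract with phosphatase inhibitors, and probe separate portions for phospho-S345 and the tag. Run mutant, wild type, S345A and vector, each with and without damage.

A reproducible induced phospho-signal of any size means yes. Its absence means "no detectable S345 phosphorylation" only if T is comparable to wild type, wild type responds and negative controls are blank. The new detection limit is unknown, but diluting damaged wild-type extract into S345A extract will estimate it.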